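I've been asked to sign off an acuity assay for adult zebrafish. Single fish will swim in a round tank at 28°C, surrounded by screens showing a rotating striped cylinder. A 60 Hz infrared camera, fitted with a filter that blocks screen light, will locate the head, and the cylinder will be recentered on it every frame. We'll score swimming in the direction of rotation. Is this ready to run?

The usual fear is that moving stripes will fool the tracker, but this camera can't see them. I'm more interested in the fact that the subject steers its own scenery. If a sudden change of scene makes it move, and moving changes the scene, a single twitch can grow into a sustained oscillation.

Quick recentering can do this to mice, probably because the stripes expanding on one side seem to loom. Zebrafish flee expanding shapes, so a dart might shift the cylinder and prompt another dart. That is only a suspicion in fish, but darting would displace the following that I score, and I could call a visible grating invisible.

I want a live pilot first, since recorded fish can't respond. I'll log head and center positions with the present setting, and again with the center deliberately slowed by a 40-frame average, keeping rotation and scoring outside that filter. If the loop exists, I should see chains of shift, dart and shift that thin out with slowing. In that case I'll lengthen the average until they vanish, as 0.7 seconds is just a starting value from mice. Swimming fish may get well ahead of the center, so I'll also estimate the spatial frequency error, roughly offset divided by screen distance, before fixing one window for all fish.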